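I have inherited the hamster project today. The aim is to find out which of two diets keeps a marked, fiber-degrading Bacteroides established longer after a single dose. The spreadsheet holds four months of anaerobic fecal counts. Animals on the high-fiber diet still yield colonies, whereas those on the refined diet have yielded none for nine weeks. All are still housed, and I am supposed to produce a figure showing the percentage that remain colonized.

I could enter zero for the refined diet, but all I know is that those animals are not shedding detectably. A resident population can go unseen in feces for that long. The evidence I know is narrow and comes from enterobacteria in mice, so I need to look directly in these hamsters.

I will book one necropsy date for both groups and get fresh feces just beforehand. From each animal I need four separate tubes of contents: proximal small intestine, ileum, cecum and colon. I will weigh, homogenize, dilute and plate them anaerobically on our existing selective medium.

My CFU/g will be colonies times dilution factor times suspension volume, divided by both plated volume and sample mass. One colony in that formula sets the limit, which will be higher for nearly empty segments.

The figure should show loads and percentage positive by segment and diet. Wherever a segment grows colonies but the matching feces do not, I will confirm their identity. If I cannot get necropsies, I will label the figure as shedding and leave carriage on the refined diet undetermined.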